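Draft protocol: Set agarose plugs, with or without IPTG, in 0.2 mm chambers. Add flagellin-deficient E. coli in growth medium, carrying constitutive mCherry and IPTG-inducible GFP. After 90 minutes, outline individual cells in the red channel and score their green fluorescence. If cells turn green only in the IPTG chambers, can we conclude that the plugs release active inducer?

Comments: Leaky expression is the familiar objection, and the blank plugs cover it. There is also the matter of adding immobile cells around a preformed gel. They may leave a vacant strip beside it, probably because loading fails to sweep away the liquid there. That corrupts any measurement that treats their density as uniform, or takes a fluorescence ratio where there are no cells.

The strip may well form here, but this protocol does neither. It scores only cells that are present, and a small solute diffuses readily across still liquid. An absence of cells in one place can't turn those elsewhere green, so the conclusion would hold. Proceed as drafted:

1. Load both sets of chambers from one culture.
2. Image at 90 minutes with identical settings.
3. Compare green fluorescence per cell between IPTG and blank chambers.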